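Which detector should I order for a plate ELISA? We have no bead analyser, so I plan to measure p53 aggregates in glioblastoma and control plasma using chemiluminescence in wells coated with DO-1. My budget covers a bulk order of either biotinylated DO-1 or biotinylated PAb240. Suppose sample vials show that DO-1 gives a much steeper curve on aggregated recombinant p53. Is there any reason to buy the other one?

Yes. Your curve contains no plasma, so it cannot tell you what a control will read. DO-1 binds regardless of folding, and a sandwich with DO-1 on both sides can put control plasma nearly level with patient plasma, however good it looks on recombinant material.

Such a sandwich can count anything displaying two accessible copies of the epitope. Normal p53 dimers and tetramers may therefore be responsible, although bridging by anti-mouse antibodies is another possibility. Moving from beads to wells removes neither.

PAb240 recognises a site uncovered when p53 unfolds. Used after DO-1 capture, it distinguishes glioblastoma from control plasma much better. Patient signal can drop roughly sixfold, though your ELISA may give a different ratio. Use the sample vials on a few patient and control plasmas to check that your reader can still see the patients above the blank. The odd control can remain high, and a positive well could include unfolded monomers.

Keep the recombinant material as a reagent check and, once you have confirmed adequate sensitivity, order the PAb240.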